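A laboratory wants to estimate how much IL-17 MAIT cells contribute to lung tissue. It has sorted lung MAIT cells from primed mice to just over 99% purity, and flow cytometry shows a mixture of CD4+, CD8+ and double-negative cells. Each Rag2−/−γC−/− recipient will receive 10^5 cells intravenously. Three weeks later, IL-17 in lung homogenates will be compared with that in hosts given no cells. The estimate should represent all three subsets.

The difference between groups can be assigned to MAIT cells only if they are the sole T cells present. In these hosts, trace conventional T cells can reach roughly a tenth of the graft within two weeks and may contribute cytokine.

Remove them with 0.1 mg each of anti-CD4 and anti-CD8, injected intraperitoneally on day 2 and again on day 5 or 6. Then stop, and measure nothing before day 14.

This treatment might appear to sacrifice two of the required subsets. However, carrying an antibody's target does not necessarily mean lasting loss from a population that goes on to expand. Conventional T cells become undetectable, whereas eventual MAIT frequency changes little and all three subsets persist in roughly wild-type proportions. The estimate therefore describes a mixed MAIT population.

The evidence is limited and the mechanism unknown, so first compare MAIT counts and subsets in treated and untreated recipients. Then calculate the MAIT-dependent contribution as mean IL-17 in treated recipients minus mean IL-17 in hosts given antibodies without cells.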